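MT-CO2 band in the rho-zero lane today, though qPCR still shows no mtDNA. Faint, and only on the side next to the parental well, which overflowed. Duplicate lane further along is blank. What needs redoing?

Nothing needs redoing to trust the rho-zero line. A faint band confined to the side beside an overflowing parental well is spillover, and both the blank duplicate and the negative qPCR support that. Note the overflow in your records, exclude that lane and use the duplicate. Leave the overflowed parental lane out of any quantification too, since it lost sample.

Rerun the gel only if you need a clean figure or have no other parental lane to quantify. In that case:

- Use the same lysates, with a lane of sample buffer between parental and rho-zero.
- Load slowly with gel-loading tips, filling the wells no more than about two-thirds.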